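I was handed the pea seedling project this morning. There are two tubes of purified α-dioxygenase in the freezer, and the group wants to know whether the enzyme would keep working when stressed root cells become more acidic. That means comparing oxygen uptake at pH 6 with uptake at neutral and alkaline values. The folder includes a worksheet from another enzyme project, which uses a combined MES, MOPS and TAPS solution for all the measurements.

My answer will be a ratio of rates, so anything that inhibits unevenly across pH could pass for physiology. That makes me wary of the worksheet. MOPS may inhibit plant α-dioxygenases, and MES and TAPS are unvalidated relatives. Mixing them puts any inhibitor into every reaction, in changing protonation states. Switching to phosphate, HEPES or PIPES would carry the same risk.

I'll make acetate for pH 6, Tris–HCl for 7–9 and glycine–NaOH for 9–10, all 0.1 M in the chamber. I'll keep their initial rates as distinct series and see whether Tris and glycine agree at 9. My key comparison also crosses a buffer boundary, so I'll add increasing acetate to the pH 7 Tris assay, matching pH and ionic strength, and look for a decline beyond replicate scatter. I can test MOPS likewise, since the evidence against it is slim.

Both key points are weakly buffered, so I need pH readings before and afterward. I must also remember that slower uptake in acid could partly mean less dissolved fatty acid.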